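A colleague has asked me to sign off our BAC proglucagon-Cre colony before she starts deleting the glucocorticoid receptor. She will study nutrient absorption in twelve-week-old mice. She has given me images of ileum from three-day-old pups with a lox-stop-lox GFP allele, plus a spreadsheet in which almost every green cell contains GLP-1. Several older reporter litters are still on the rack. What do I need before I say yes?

A cell turns green once Cre has removed the stop cassette in it or an ancestor, so each image records recombination only up to the day of collection. With this driver, labelled mesenchymal cells lacking proglucagon emerge in villus cores during the following weeks and are present in adults. Their origin is unsettled, but her pups were probably too young to show them.

I'll therefore take twelve-week-old animals and add proximal duodenum. My panel has to be GLP-1 with vimentin and α-smooth muscle actin, as neither mesenchymal stain finds them all. Above all, I must deliberately search the lamina propria, through enough villi to hit the clusters, for elongated green cells without hormone. Then I'll redo her spreadsheet by mouse and region, dividing green GLP-1 cells by green cells from epithelium and stroma combined.

Deletion in these cells can apparently produce disease when the target is a tumour suppressor. I don't know about her receptor, so I'll assay its expression and recombination in isolated stroma and epithelium. If both express it, she should confirm her findings with a Cre confined to epithelium.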